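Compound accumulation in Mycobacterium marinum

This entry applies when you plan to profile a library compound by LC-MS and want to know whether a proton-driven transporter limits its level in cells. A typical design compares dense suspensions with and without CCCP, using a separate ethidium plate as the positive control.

1. Run ethidium and compound from one culture, with and without CCCP, at the LC-MS density, medium and duration. A dilute plate cannot vouch for those conditions. If ethidium stays flat, try lowering density or titrating CCCP.

2. Retain proton-driven candidates. In M. abscessus, CCCP can miss the limit that MAB_2303 places on linezolid accumulation, which warrants checking here.

3. Deplete candidates whose knockdown sensitizes cells, using 18–24 hours of inducible CRISPR interference. Include uninduced, non-targeting and same-family non-hit controls to reveal nonspecific effects.

4. Incubate at OD600 7.5 with 20 µM compound for four hours, then wash twice cold to remove carryover. Using signals normalized to an internal standard, calculate pellet / (initial medium × optical density). Compare depleted with undepleted cells across biological replicates.

5. Remeasure after complementing with the guide-resistant operon and, separately, a similarly expressed, predicted inactive version. Growth alone can partly recover without compound levels detectably falling.

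6. Log a flat CCCP result as "no detectable CCCP effect". Because genetics does not prove transport, describe a protein with a reversible knockdown effect as limiting accumulation.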